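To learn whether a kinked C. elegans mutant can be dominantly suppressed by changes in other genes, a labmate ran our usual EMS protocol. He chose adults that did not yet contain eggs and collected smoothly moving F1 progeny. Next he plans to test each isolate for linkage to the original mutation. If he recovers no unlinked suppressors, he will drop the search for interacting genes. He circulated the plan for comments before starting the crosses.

Redo the mutagenesis on L2 larvae before deciding the project's future. Adults are too old for a screen scored in the F1, even if they have no eggs yet. An EMS lesion does not always mispair at its first replication, and after late exposure it may become a mutation only once the embryo has begun dividing. The likely result is a mosaic that moves well but passes nothing on. He could lose most isolates before linkage testing, and finding no unlinked suppressor among the remainder would say very little. In a young larva, the germline still has many divisions in which to fix the change.

For the repeat, he should bleach gravid worms, leave the eggs to hatch unfed overnight, and then add food. Wild-type larvae are L2 after roughly 16–24 hours at 20°C, at about a third of their final length and with no vulval crescent. Because his mutant may develop slowly, he should first find when pumping and movement pause for the first molt, then treat after that. L1 and L3 are reasonable too, as the preference for L2 is tentative.

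After exposure, the parents belong on many separate plates, checked several times across the laying period. He should single several smooth movers wherever they appear, to cover sterility, and credit each plate with no more than one independent line. Clusters of siblings tend to be small.

Every candidate, including those already collected, then needs a progeny test. Roughly three-quarters smooth F2 indicates a heterozygote. An entirely smooth brood can indicate a homozygote and need not be contamination. An entirely kinked brood points to a mosaic.

Finally, he should divide the candidates with suppressed F2 by all fertile candidates, moving treatment earlier if few transmit, and compare rounds by independent heritable lines per parent. Only those lines should enter the linkage tests or inform his decision.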